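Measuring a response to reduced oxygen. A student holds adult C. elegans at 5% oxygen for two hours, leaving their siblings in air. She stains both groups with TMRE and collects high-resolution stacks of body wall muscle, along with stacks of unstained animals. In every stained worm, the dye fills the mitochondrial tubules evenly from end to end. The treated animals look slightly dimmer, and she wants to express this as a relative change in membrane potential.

An ordinary intensity comparison suits these images. Extra processing becomes necessary when hypoxia produces mitochondrial protein aggregates, as many hours of near-anoxia do even in wild-type muscle. TMRE stains those aggregates as bright puncta, which can raise the average and conceal depolarization. They must then be excluded and counted separately. This student's tubules are evenly filled at a resolution that would reveal puncta, so she has nothing to exclude. The milder exposure alone would not have settled the matter, but the images do.

She should first confirm that the stacks are unsaturated and were acquired with the same settings. She then measures background in the matched unstained animals and subtracts that constant from each image. Intensities should come from individual in-focus slices, because a maximum projection selects the brightest value at each position.

Next, she outlines the muscle mitochondria, using a potential-independent marker if the strain carries one. Otherwise, she uses a permissive threshold and inspects the overlays. This step deserves the most care, since a strict threshold discards dim mitochondria, which are the very ones she hopes to detect.

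She takes the median intensity of the entire mitochondrial mask for each worm and divides it by the average of those medians in the same day's air controls. The groups are then compared with each worm contributing one value. In additional animals, she confirms that an uncoupler such as FCCP collapses the signal.

If that control works and the treated worms are consistently dimmer, she can interpret the decrease in the usual way, as reduced membrane potential. She should report it as relative TMRE fluorescence, since the measurement has not been calibrated in millivolts.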